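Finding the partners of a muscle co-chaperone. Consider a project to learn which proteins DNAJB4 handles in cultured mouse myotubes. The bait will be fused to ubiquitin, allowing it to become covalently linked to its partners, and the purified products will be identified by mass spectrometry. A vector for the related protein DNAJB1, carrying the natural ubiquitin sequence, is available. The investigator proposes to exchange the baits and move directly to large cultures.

A trap design does not necessarily transfer between related baits. In human U2OS cells, HSP70 performs well with either wild-type ubiquitin or the lysine-to-arginine variant K48R. Its close relative HSC70 yields hundreds of partners or more with K48R, but virtually none with wild type. Whether a co-chaperone in myotubes is similarly sensitive has to be settled by a pilot. Without one, a short list could be mistaken for evidence that the bait has few partners.

Prepare the bait with each form of ubiquitin, treating K48R as the first choice. Pair each fusion with its own ΔGG control, identical except for removal of the two terminal glycines needed for conjugation. Express all four side by side in myotubes, and examine bait levels and conjugate ladders by immunoblotting. Next, perform small purifications and measure how strongly known partners are enriched over the corresponding control. Retaining the wild-type fusion is justified only when its enrichment is comparable to that of K48R.

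For DNAJB4, the investigator should therefore clone the K48R pair first, add the wild-type pair, and complete the comparison before expanding the cultures.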